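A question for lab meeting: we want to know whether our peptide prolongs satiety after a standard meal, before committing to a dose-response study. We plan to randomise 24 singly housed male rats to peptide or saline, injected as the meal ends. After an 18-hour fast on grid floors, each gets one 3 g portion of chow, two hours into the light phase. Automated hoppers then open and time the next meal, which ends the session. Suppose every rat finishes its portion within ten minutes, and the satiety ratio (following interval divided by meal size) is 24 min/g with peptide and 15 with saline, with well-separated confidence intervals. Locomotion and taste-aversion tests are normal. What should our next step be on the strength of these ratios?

With every rat eating 3 g, your ratios correspond to intervals of about 72 minutes with peptide and 45 with saline. A satiety ratio can mislead when treatment shrinks the meal and so inflates the quotient. Here the portion is fixed and eaten before the injection, so the difference is a real 27-minute delay in eating again.

The grid floors stop rats from filling up on bedding and limit access to faeces, but they also let crumbs fall away, so some animals may swallow less than 3 g. That happens before dosing, however, and randomisation should spread it across both groups. The same goes for differences in eating speed within the ten minutes.

The fast ensures that the portion is finished, but it also leaves the rats hungry after such a small meal. That should make a delay harder to produce. It limits how far you can generalise to freely feeding animals without undermining this comparison.

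Testing in the light phase means that sleep can lengthen the interval, while handling and the sound of the hoppers can rouse the animals. Both groups share those influences, and the saline injection controls for the needle and the fluid. A peptide that caused drowsiness or nausea would be a different matter, but normal locomotion and taste-aversion results count against the two most plausible versions of that concern.

Finally, ending the session at the next meal means that you cannot see whether the rats compensate later. That would matter for a claim about daily intake or weight loss, but you asked whether satiety lasts longer after a standard meal, and this design measures that.

I would go ahead with the dose-response study, using the same protocol with saline and doses on either side of the present one. Make the interval in minutes your primary outcome, since dividing by a constant adds nothing. I am fairly confident that the delay will hold up, and I see no need for another control experiment first.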